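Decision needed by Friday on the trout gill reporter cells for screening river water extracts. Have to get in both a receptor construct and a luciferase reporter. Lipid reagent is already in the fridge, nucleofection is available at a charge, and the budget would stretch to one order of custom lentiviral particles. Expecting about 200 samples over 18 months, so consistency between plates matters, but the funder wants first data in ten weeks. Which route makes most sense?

I'd use nucleofection, making large transient batches and freezing them as assay-ready aliquots. Trout gill cells generally take up lipid complexes poorly and grow too slowly to count on a validated stable line within ten weeks.

1. In weeks one to three, test several programmes using a GFP plasmid, with about a million cells and 2 to 5 µg of endotoxin-free DNA per 100 µL cuvette. Run the lipid alongside, and score after three to four days at 19 °C.
2. In weeks four to six, co-deliver receptor, reporter and a Renilla normaliser. Pool the reactions, allow recovery, then freeze. Check that thawed cells match fresh ones, aiming for a Z-prime above 0.5.
3. In weeks seven to ten, screen the first extracts. Give every plate a reference agonist curve, solvent controls and a viability readout, and report agonist equivalents so that batches are comparable.

Use selectable plasmids and put some cells under selection early, since a stable line is the best fallback if freezing spoils the response. Fresh nucleofections can supply data meanwhile. Keep aliquots of early extracts to bridge any switch.

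The lipid wins if it gives a reproducible induction window in the pilot. I'd hold back the lentiviral money, because transduction is unreliable in cold-grown salmonid cells and one order leaves no second attempt.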